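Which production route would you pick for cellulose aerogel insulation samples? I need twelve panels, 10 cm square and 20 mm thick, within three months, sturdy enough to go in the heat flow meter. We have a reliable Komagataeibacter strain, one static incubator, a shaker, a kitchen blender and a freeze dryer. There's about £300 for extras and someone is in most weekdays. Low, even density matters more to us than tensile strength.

I'd blend static-grown pellicles, then cast and freeze-dry the pulp, because solids content then sets the density.

1. Grow about 50 g of dry cellulose, allowing 15 to 25 L of HS medium in shallow trays, in 10 to 14 day batches at 30°C.
2. Clean in 0.1 M sodium hydroxide at 80°C and rinse to neutral.
3. Pool, blend at 1.5% dry solids and degas, aiming for 15 to 20 kg/m³.
4. Cast 10% oversize and freeze identically on a metal plate, since ice direction affects conductivity.
5. Freeze-dry for three to four days and store with desiccant.

Test one panel early, using spacers to prevent crushing. If it's fragile, go to 2%. Spend the money on medium, trays and moulds, and use shaken culture only if incubator space runs out.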